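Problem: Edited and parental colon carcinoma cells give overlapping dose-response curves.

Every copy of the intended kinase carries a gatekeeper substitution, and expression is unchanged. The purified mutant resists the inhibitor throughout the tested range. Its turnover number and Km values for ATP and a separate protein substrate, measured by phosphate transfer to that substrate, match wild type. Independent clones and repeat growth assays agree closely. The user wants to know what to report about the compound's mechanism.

Likely cause: The compound limits growth through something other than this kinase alone.

What to rule out: Overlapping curves can mislead when the substitution weakens the enzyme. Cells may then keep growing by drawing on another kinase, and a compound that inhibits both can show no net resistance. Such cases need a selective inhibitor of the backup and a second target inhibitor that leaves the backup working. Here, substrate phosphorylation and expression are both normal. The cells have no deficit to make up, so those extra compounds are unnecessary.

Action: Complete the standard analysis.

1. Confirm that the curves reach both plateaus, and fit each EC50.
2. Divide the edited line's EC50 by the parental value within each experiment.
3. Average the logarithms of these ratios, calculate a confidence interval, and transform back.
4. If the interval includes one and excludes a 1.5-fold shift, report that a fully active, resistant kinase gives no meaningful protection.

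Treat the growth effect as probably off-target and start looking for other targets. The compound may still inhibit the intended kinase in cells, but relieving that inhibition does not rescue growth.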